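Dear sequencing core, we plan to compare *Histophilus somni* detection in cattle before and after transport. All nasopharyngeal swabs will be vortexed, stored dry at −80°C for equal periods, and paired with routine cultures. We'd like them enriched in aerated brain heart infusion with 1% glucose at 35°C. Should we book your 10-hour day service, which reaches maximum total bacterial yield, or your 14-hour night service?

Dear colleague,

Freezer damage is the common concern, but dry storage at −80°C is compatible with this enrichment, and both groups will be stored alike.

What catches our attention is the use of an aggregate to decide when one component is ready. Early responders dominate an aggregate, so a straggler gets measured partway up its curve. Horse blood shows the danger: its white cells' light-emitting response to stimulation peaks, for unknown reasons, far later than reported for several other mammals, and looks weak if recorded on their schedule.

Our day service would be that short recording. *Mannheimia haemolytica* levels off by about 8 hours and total 16S by 10, while your organism is still increasing. You could miss carriers in both groups and blur any change after transport.

Please book the night service. Although usually described as dependent on CO₂ and supplements, *H. somni* can be enriched in this broth, reaching its maximum at around 14 hours. That estimate has little data behind it, so send some known-positive and known-negative swabs ahead. We'll pellet 1 mL at setup and every two hours from 8 through at least 16, run species-specific qPCR, and plot the groups separately. We'll then use the hour when positives peak clear of negatives for both your before and after samples.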